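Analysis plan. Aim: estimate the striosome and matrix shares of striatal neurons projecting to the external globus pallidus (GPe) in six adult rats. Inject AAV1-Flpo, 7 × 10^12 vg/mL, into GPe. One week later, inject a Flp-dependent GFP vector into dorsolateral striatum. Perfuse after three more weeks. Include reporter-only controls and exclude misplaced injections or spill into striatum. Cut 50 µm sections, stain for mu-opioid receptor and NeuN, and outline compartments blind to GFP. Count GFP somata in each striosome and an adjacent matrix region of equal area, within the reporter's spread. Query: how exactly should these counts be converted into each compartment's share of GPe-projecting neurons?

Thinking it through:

What does a GFP soma prove here? It shows that a striatal cell received both the reporter and some Flpo. To count it as projecting to GPe, I must assume Flpo arrived backward along its own axon.

Is that the only route? AAV1 does travel retrogradely. But at high titers it also moves forward across synapses, and very little recombinase is needed to switch on a reporter. GPe sends a dense projection back to striatum, notably from arkypallidal neurons. At 7 × 10^12 vg/mL, some GFP cells could therefore be labeled because they receive GPe input.

Would the controls catch that? Reporter-only animals test leak. Excluding spill removes direct infection. Blind outlining prevents biased borders. None reveals the direction of transport, and NeuN marks both populations.

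Does it matter, given that most spiny neurons send at least a collateral to GPe? I think so. The estimate needs projecting cells to be equally likely to be labeled in both compartments. If pallidal input favors either one, its share is inflated. I cannot tell by how much, but I consider the risk substantial.

What about the arithmetic? Equal sampling areas give densities, and matrix occupies far more tissue. So for each rat I would divide stereologically corrected counts by sampled volume to get the striosome density Ds and matrix density Dm. I would measure the striosome volume fraction f from the receptor outlines across the sampled territory. The striosome share is f × Ds divided by the sum of f × Ds and (1 − f) × Dm. Matrix is the remainder. I would then average across rats.

With the present counts, that gives only shares of GFP-labeled neurons, and no conversion reliably recovers projection shares. I would replace the viral pair with a conventional retrograde tracer in GPe, such as cholera toxin B, and apply the formula to those counts.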